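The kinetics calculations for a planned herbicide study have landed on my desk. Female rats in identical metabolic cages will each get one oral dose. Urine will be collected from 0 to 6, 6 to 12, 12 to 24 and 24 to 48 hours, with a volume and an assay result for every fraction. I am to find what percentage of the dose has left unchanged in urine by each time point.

Is there any reason to hold back from multiplying by volume? There would be if I wanted a marker of pesticide dose from 24-hour samples in uniformly housed rats, where conversion does little for the fit and concentration is the place to start. But I am being asked for a running share of the dose. That is a mass balance, and it needs quantities that can be added. Summing ng/mL across fractions of different sizes would give a meaningless number.

For each rat and interval, I will multiply the herbicide concentration in ng/mL by that fraction's volume in mL to get nanograms. The volume must be the whole fraction's, recorded before any aliquot is removed. Adding successive fractions gives the cumulative amount at 6, 12, 24 and 48 hours. Dividing each total by the nanograms given to that animal and multiplying by 100 gives the percentage excreted unchanged.

The ordinary calculation is the right one here. I will convert every fraction and plot cumulative percentage against the end time of each interval.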